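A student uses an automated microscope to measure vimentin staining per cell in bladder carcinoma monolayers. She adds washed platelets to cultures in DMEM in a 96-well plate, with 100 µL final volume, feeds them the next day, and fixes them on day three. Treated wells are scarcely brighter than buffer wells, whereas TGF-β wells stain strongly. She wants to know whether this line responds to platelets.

Question 1. Why might longer exposures or more imaging fields fail to settle the matter?

Answer. Induction itself may have been curtailed. The roughly 1.8 mM calcium in DMEM probably lets platelets activate prematurely, and better imaging cannot recover protein that was never made.

Question 2. What should she change on the next plate?

Answer. She should dispense EGTA into fresh medium moments before adding platelets at 2 × 10⁷/mL. Successive columns should receive 0, 1, 1.5, 2, 2.5 and 3.5 mM. The likeliest optimum is near calcium equivalence, at 2 mM, which takes 10 µL of 20 mM stock per final 100 µL. Little induction may survive above 3 mM. She should add two volumes of medium at 24 hours and fix on day three.

Question 3. How will she recognize a real improvement?

Answer. The benefit is not well established, so each column needs buffer and 20 ng/mL TGF-β wells. The best dose raises platelet-induced staining furthest above the EGTA-free result while control staining and attached cell counts stay steady. E-cadherin loss is unnecessary, and chelation itself can disturb junctions.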